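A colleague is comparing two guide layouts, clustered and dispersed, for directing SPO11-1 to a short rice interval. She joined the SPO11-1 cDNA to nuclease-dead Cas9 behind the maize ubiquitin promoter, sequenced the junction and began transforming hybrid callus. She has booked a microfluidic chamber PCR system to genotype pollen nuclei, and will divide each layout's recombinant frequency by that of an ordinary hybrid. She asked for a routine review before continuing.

The construct needs rebuilding before the layouts can be compared. Sequencing establishes the reading frame, but in rice this kind of cDNA fusion can fail to supply SPO11-1 function. Both layouts would then look useless. Lost splice forms and intron-dependent expression are possible causes, though neither is proven.

1. Replace the cDNA with genomic SPO11-1, retaining the introns.

2. Transform callus from the seeds of a spo11-1 heterozygote, identify homozygous mutant regenerants and compare their fertility with dCas9-only controls. Confirm intact fusion in anthers, since SPO11-1 released by cleavage could also rescue them.

3. Generate many hybrid events per layout. Check full-length protein, every guide individually and target occupancy by ChIP-qPCR. Few events will pass everything, and occupancy alone says nothing about SPO11-1 activity.

4. Add a mixture of the two parents' pollen to every run of test and wild-type hybrids. All its recombinants are artifacts, and over short distances artifacts can be as common as crossovers. Changing instruments does not remove the need to measure them.

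5. Reject probes that resolve alleles poorly. Use 1,000–2,000 nuclei per 26,000 partitions as a starting density, and assume that only a fifth will be genotyped until the chip's yield is known.

6. Express each sample as recombinants per genotyped nucleus and calculate (layout − mixture)/(wild type − mixture). Her planned ratio would understate an increase. She should present both, with uncertainty drawn from all three counts.

7. Repeat the measurement in offspring still heterozygous across the interval, including fusion-bearing siblings without guides. Check the baseline in F2 plants, each of which represents two meioses.

Support for stimulation is limited and laboratories disagree. She should therefore establish that either layout reproducibly exceeds the baseline before ranking them.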